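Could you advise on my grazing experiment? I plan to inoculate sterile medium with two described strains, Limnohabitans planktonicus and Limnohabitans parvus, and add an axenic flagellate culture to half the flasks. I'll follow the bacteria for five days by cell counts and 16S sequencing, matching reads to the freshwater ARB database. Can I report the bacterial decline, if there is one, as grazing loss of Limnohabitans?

A database label establishes a genus only if its group stays within that genus. Lhab-A2, in one freshwater ARB version, includes both Limnohabitans and a lineage related to Polaromonas, so unknown lake sequences carrying it need placement among named relatives before a genus call.

Your flasks contain only described strains in otherwise sterile medium. You know the genus from the inoculum, whatever label the reads receive, and no realignment is needed. Compare cell counts over time in grazed and ungrazed flasks, and report the difference as Limnohabitans lost to grazing.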